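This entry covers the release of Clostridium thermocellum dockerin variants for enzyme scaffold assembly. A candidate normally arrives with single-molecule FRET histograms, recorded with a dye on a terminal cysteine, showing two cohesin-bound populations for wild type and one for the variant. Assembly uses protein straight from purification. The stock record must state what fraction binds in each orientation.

1. Enter "unresolved" for now. Even a terminal dye can weaken one orientation, making a mild mutation look complete while wild type keeps both peaks.
2. Measure the variant, labeled and unlabeled, by single-molecule pulling, provided the orientations differ mechanically. Wild-type controls cannot substitute, because dye and mutation may interact.
3. Convert each targeted-orientation fraction f to odds, f/(1−f), and divide labeled by unlabeled. A ratio clearly below one shows suppression by the dye.
4. Record the unlabeled fraction, since assembly uses that protein. The "missing" orientation may still predominate.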